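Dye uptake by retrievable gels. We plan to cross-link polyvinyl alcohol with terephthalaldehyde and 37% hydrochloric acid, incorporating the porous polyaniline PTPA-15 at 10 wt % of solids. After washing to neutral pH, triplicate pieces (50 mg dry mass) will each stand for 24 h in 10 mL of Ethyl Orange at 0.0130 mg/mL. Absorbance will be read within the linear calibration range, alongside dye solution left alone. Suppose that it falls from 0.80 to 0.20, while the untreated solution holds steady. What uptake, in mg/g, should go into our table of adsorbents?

I start with the mass balance. Each vial holds 10 mL at 0.0130 mg/mL, or 0.130 mg of dye. A fall from 0.80 to 0.20 in the linear range means 75% removal, which is 0.0975 mg, leaving 0.00325 mg/mL. The steady untreated solution makes fading or loss to the vessel an unlikely explanation.

I wonder whether the polyvinyl alcohol takes up some of that dye itself. It may, since the matrix makes up about nine tenths of the solid. But the adsorbent being weighed and retrieved is the whole gel, and its uptake per gram is the same however the dye divides between the components. The split would matter only if I divided by the 5 mg of PTPA-15 and credited it with 19.5 mg/g, a claim that would need a gel made without it for comparison.

Could water in the pieces simply dilute the dye? Dilution alone would need 30 mL to give this fall. If a wet piece brings roughly 0.5 mL, the calculated bound uptake changes by only about 2%.

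I also consider leftover hydrochloric acid, because Ethyl Orange is an indicator and protonation shifts its spectrum. The bath would have to drop below about pH 5 for that to begin to matter, and a large effect would turn it visibly red. After washing to neutrality, that is an unlikely source of a fourfold fall.

So I divide 0.0975 mg by 0.050 g and would enter 1.95 mg/g of dry composite gel, with 75% removal. I would give the conditions alongside it: 10 wt % PTPA-15, 13.0 mg/L initial dye, 50 mg in 10 mL, and 24 h. It should be labelled as uptake under those conditions, since the dye supplied caps the result at 2.6 mg/g whatever the gel's maximum capacity.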